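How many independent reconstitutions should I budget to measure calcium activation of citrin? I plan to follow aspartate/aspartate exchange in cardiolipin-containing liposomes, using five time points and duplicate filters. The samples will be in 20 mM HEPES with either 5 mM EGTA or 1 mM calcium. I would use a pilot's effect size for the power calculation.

Best answer: People will ask about membrane potential, but swapping aspartate for aspartate moves no net charge, so leave that aside.

Your effect size depends on a control from which a component is simply missing. Anything that component does nonspecifically will count as signal, however often you repeat the experiment. Cytometrists meet this when mast cells bind antibodies regardless of specificity. An antibody-free control misses the binding, and the cells are assigned to the wrong lineage.

Here the overlooked activity is calcium's neutralisation of lipid headgroups. With so little salt, anionic proteoliposomes can lose all detectable uptake in EGTA, apparently through destabilisation. Your pilot could show an enormous effect, suggest very few replicates, and lead you to confirm false regulation.

Fix the pilot before counting. Include magnesium during reconstitution and washing, and set both conditions to about 1.5 mM free. Calculate the totals separately, since calcium-saturated EGTA leaves nearly all the magnesium free. Budget a construct lacking the sensor in every round, tested in both conditions, to see whether it responds too. Citrin shows no calcium activation with magnesium present, so use the corrected pilot's batch-to-batch variation to choose enough reconstitutions to exclude the smallest difference you would care about.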